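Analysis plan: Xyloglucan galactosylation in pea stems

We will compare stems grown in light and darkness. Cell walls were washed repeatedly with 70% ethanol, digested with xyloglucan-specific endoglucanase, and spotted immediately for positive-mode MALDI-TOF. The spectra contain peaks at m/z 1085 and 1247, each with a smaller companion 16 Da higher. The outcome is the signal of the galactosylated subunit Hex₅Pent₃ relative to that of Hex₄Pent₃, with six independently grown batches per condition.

A companion 16 Da above a sodium adduct can conceal oxidized sugar when free oligosaccharides are extracted from germinating seeds lacking α-xylosidase. Our fragments were freshly released from washed wall polymers, so the usual sodium and potassium assignments are reasonable, and we will use the existing spectra.

For each batch, we will sum the areas at 1085 and 1101 for Hex₄Pent₃, and those at 1247 and 1263 for Hex₅Pent₃. We will divide the second sum by the first and report the difference between conditions with a confidence interval.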